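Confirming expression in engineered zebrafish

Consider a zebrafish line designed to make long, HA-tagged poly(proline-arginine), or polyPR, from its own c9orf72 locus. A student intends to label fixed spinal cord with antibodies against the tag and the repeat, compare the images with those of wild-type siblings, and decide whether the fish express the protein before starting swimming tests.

Dark sections cannot rule out expression. In a 400-repeat knock-in mouse line, polyPR is made and motor neurons die, yet both stains fail. The explanation is uncertain, and fish should be checked for the same behavior.

Homogenize unfixed tissue in RIPA containing 2% SDS and inhibitors, sonicate, and centrifuge. Assay the supernatant with anti-PR PR32B3 as both halves of a sandwich immunoassay, controlling with wild-type and poly(glycine-arginine) extracts. This works in mice and is a reasonable first test here. When only the extract is positive, report expression with unknown localization and begin the swimming tests.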